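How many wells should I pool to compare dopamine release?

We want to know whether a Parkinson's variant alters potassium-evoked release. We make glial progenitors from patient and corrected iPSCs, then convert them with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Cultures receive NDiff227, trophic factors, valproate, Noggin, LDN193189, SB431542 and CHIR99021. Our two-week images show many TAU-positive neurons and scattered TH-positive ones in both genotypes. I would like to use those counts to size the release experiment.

What stands out is that your glial progenitors are in NDiff227 with CHIR99021. That combination produces neurons but very few that express TH, so pooling wells would mostly add cells that contribute no dopamine. A better-suited medium can give around ten times the TH efficiency, which would change your whole calculation. Settle that before sizing anything.

1. Transduce both genotypes as before. The next day, add doxycycline at 2 µg/mL to the glial medium, and include it in every later feed.
2. From day 3, use B27/Neurobasal with no CHIR99021, SB431542, LDN193189, Noggin or valproate. Even a short early course of CHIR99021 is counterproductive. Its benefit in fibroblasts does not carry over to your cells.
3. Supply GDNF at 2 ng/mL, NT-3 at 10 ng/mL, LM22A-4 at 2 µM and dibutyryl-cAMP at 0.5 mM. These doses are customary rather than optimized.
4. Check the choice in both lines, since it has had little replication. Test each base with the full cocktail, the cocktail lacking CHIR99021, and no cocktail, using independent batches.
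5. On day 14, record TH-positive cells per well and the fraction of TAU-positive neurons expressing TH. Choose one medium for both genotypes from these values, because total neuron counts can hide the difference.
6. Confirm identity with DDC, and measure leftover glia with GFAP and Ki67. Expect roughly twice the share of dividing cells, which makes total protein a poor denominator for release.
7. Pilot potassium stimulation at about day 21, when release can be detectable with dopamine reporter cells. Include unstimulated wells and relate the signal to TH-positive cell number.

Use that pilot's signal to decide on pooling, and its variation between batches to decide on replication. Interpret any genotype effect as one in immature neurons, since pacemaker firing may still be absent at five weeks.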